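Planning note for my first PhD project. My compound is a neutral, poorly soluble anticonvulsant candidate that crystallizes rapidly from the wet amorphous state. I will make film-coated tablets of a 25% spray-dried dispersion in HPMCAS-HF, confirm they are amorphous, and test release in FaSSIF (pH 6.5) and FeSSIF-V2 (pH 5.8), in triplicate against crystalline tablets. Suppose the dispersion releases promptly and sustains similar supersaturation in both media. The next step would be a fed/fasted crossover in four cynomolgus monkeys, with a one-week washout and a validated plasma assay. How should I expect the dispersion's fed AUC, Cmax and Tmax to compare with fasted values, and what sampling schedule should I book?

Let's start with what the dissolution result would buy us. HF is the HPMCAS grade that needs the highest pH to dissolve, so we might worry about release at pH 5.8, but prompt release in both media answers that. The compound is neutral, so its own ionization is irrelevant, and similar supersaturation gives us little reason to expect a large boost from bile. A week's washout should suffice unless the half-life is unusually long.

Both tests, however, put a dry tablet straight into intestinal fluid. In the monkey it visits the stomach first, and feeding changes how long it stays. A fasted tablet may leave within an hour or so, whereas a fed one can remain for several hours. An ordinary film coat soon dissolves, and HF stays largely undissolved at gastric pH while still taking up water. We would then be holding a warm, hydrated dispersion of a drug that crystallizes rapidly when wet. The polymer may slow that process, but neither dry amorphous tablets nor sustained supersaturation in solution shows that it protects the wet matrix for hours.

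If crystals form there, the fed intestine receives a partly crystalline formulation, with seeds that can also collapse the remaining supersaturation. Meal lipids could offset some of the loss, but we cannot count on it. Before booking animals, we should hold tablets at 37 °C in fasted gastric medium for about 30 minutes and fed gastric medium for about four hours, check the solids for crystallinity, and transfer parallel tablets into the corresponding intestinal media. A marked loss of release would justify reformulating first.

Delayed emptying also means that an early-weighted schedule could miss the fed peak and exaggerate any AUC loss. For both arms, we should book predose, 0.5, 1, 2, 3, 4, 6, 8, 10, 12, 16, 24 and 48 hours, assuming a half-life below about 12 hours.

We should expect a later fed Tmax and probably a lower Cmax, with a real risk of lower AUC despite the matching dissolution curves.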